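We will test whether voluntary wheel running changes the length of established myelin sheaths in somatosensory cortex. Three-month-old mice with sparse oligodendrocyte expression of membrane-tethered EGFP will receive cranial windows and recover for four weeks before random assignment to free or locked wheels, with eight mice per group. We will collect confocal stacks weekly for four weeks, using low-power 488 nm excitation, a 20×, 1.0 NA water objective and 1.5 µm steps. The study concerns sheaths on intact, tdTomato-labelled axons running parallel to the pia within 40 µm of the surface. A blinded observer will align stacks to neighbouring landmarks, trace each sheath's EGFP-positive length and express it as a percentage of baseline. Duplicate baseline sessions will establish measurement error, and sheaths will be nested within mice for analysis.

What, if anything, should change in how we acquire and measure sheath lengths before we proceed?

The 1.5 µm step is the setting most likely to draw an objection, because it is about as large as the axial resolution of this objective and so samples depth coarsely. However, the sheaths run parallel to the pia, and their length lies almost entirely in the image plane. For a sheath 50 µm long, misplacing one end by a full step in depth changes the calculated length by about 0.02 µm. Even with a ten degree tilt, the error is only around 0.3 µm. A sheath is also unlikely to vanish between planes, since its own thickness combined with the optical blur spans the gap.

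Locating the ends within the plane matters more. With ordinary pixel sampling, I would expect an uncertainty of about a micrometre, or 2% of such a sheath, against remodelling of perhaps several micrometres. The duplicate baselines will measure that error directly, including the contribution from repositioning the animal.

Scattering would argue for two-photon imaging deeper in cortex, but confocal imaging should work well within 40 µm of the surface under a clear window. A handful of low-power sessions, mostly a week apart, carries little risk of cumulative bleaching or injury. Moderate dimming should also barely move the apparent end of a sheath, because the membrane label falls away over a distance that is very short compared with the internode. Sparse expression makes it unlikely that two neighbours will be traced as one, and the tdTomato signal separates sheath retraction from loss of the axon.

Running could alter vessels or shift the tissue slightly, but a shift does not change a traced length, and local landmarks let the observer distinguish it from movement of a sheath end. Four weeks of recovery followed by randomisation makes surgical effects an unlikely source of group differences. Blinding and nesting within mice deal with the main analytical risks. Eight mice per group may leave a very small effect unresolved, but finer optical sectioning would do little to change that.

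I am fairly confident that the acquisition and measurement suit the question, and I recommend proceeding as written.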